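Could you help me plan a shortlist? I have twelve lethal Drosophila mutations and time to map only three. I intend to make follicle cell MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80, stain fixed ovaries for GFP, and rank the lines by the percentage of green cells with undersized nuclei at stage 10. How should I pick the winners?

Make sure green means mutant before ranking. Some stocks of this type show apparently leaky follicle cell GFP from stage 6, which could make a strong mutation look mediocre. Yours may be unaffected, so process flies lacking only FLP identically, with equal Gal80 dosage. If their stage 10 follicle cells stay dark while experimental flies show clones, rank by GFP.

Otherwise, mark clones by nuclear RFP loss. Damage can mimic that loss, so dissect gently with needles, pipette only after fixation, reject damaged patches and look for twin spots. Choose your three lines from those screened clones.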